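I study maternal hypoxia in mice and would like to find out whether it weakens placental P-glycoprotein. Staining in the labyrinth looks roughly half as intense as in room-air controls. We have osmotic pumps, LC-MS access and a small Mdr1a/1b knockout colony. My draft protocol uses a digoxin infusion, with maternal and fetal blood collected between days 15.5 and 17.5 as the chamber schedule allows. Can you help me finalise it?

The most valuable change is to load those pumps with paclitaxel. Even complete loss of P-gp barely moves fetal digoxin, so a partial loss would probably look like no effect.

The likely explanation is that connexin26 channels link the two syncytial layers of the mouse placenta, offering a route around the membrane that carries P-gp. Digoxin is slim enough to fit and diffuses through membranes slowly. A wider, more lipophilic molecule takes the membrane route and encounters the transporter.

First, work out the signal you can expect. The fold change is R/[1 + a(R − 1)], where R is the knockout-to-wild-type ratio from steady-state plasma and a is the fraction of activity left. For paclitaxel on day 17.5, plan on an R of seven to eight. With a at 0.5, that means a rise of about three quarters, whereas digoxin would rise by about a sixth.

Second, book every collection for day 17.5. The paclitaxel signal is larger then, and fetal albumin roughly triples across your proposed window.

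Third, deliver about 3 µg/h subcutaneously for 48 hours, confirming in a pilot that concentrations have levelled off. Normal fetal plasma will hold only a few percent of the maternal concentration at most, so ask for a quantification limit of 0.2 ng/mL.

Fourth, dialyse maternal and fetal plasma to equilibrium, separately for hypoxic and control animals. Multiply the total concentration ratio by the fetal-to-maternal ratio of unbound fractions. Expect a correction of around threefold, but use your own values.

Finally, quantify labyrinth MDR1A and MDR1B, and put knockouts through both oxygen conditions. An effect mediated by P-gp should disappear in them, although their unbound ratio may stay below one. They also let you verify the probe's sensitivity, which matters because the junctional explanation has not been tested directly.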